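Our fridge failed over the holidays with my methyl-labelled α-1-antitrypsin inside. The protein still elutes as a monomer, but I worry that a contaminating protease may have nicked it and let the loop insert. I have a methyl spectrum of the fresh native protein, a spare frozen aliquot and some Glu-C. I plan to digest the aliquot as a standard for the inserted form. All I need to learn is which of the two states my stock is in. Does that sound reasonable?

Yes, go ahead with Glu-C. Digest the aliquot, check cleavage by SDS-PAGE, and record the purified product and your stock under the conditions used for the fresh protein. Then see which pattern the stock follows, watching for both sets of peaks.

Glu-C gives an inserted strand four residues short, which misleads people who interpret small local differences from a polymer. They need chymotrypsin's P1–P1′ cut despite its poor yield. You are only telling native from inserted protein, and that transition moves peaks throughout the spectrum, so strand length cannot change your answer.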